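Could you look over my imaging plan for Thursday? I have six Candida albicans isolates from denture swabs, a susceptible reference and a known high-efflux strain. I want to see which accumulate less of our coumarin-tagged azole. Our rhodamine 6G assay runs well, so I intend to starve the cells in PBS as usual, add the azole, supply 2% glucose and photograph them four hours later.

Change the loading medium first. In PBS, with or without glucose, even your susceptible reference may stay dark and look resistant. Visible azole accumulation seems to need growth.

Dilute overnight cultures 1:50 into YPAD and shake for two hours at 30 °C. Add 1 µM probe directly and continue for two hours, keeping PBS for the final washes and mounting. Adjust to the lowest dose that clearly labels the reference, usually in an endoplasmic reticulum pattern. A dark isolate counts only if that control stains in the same run.

Four hours is probably too long. The probe is still an antifungal and can increase its own uptake, likely by damaging membranes. Run a time course, with a weaker enantiomer if available, and compare isolates before the potent form's signal pulls away.

Subtract mean background from mean cell intensity in each image, then average independent experiments. Keep rhodamine as a separate efflux test, and measure minimum inhibitory concentrations before calling anything resistant. The evidence covers one scaffold, so if yours differs, first try both controls in PBS, PBS with glucose and YPAD.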